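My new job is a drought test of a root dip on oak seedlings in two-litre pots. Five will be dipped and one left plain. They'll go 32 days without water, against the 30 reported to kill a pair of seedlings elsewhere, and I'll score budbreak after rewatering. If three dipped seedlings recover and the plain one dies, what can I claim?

I'd be assuming a starting point that I've hardly measured, and any error in it would land in my estimate. It reminds me of probing artery walls with a model that presumes a sugary coat: bare spots still get assigned a coat length. If I presume certain death, an inert dip will likewise be assigned a benefit, made up of seedlings that would have lived anyway.

Two published deaths allow untreated survival up to 78%, at 95% confidence, and two extra dry days verify nothing. Three of five beside one dead control gives a one-sided p of 0.5, so I could only report the counts as inconclusive.

I'll plan for controls that survive, randomising at least six seedlings to each group and drying them together. To separate 90% survival from 50%, I'll need about 26 each.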